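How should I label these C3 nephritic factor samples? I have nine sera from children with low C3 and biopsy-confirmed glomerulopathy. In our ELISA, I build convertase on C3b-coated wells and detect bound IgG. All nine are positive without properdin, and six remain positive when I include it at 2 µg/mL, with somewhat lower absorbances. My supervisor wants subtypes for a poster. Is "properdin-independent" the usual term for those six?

That term means the antibody stabilizes convertase with or without properdin, which you have not yet measured. Properdin-inhibited antibodies stabilize only without it, yet often stay ELISA-positive at 2 µg/mL, a concentration below circulating levels. Your lower absorbances cannot separate the two, because both types lose binding. With today's data, show the values and write "subtype undetermined."

To get subtypes, test all nine functionally:

1. Replenish C3 by mixing each serum 1:1 with normal serum. Build convertases on rabbit erythrocytes with C5 blocked, and develop lysis in a second step.
2. Run parallel time courses with and without properdin inhibition, for example with Salp20 at 6.25 µg/mL of undiluted serum. This comparison matters most, since inhibited antibodies look negative in untreated serum.
3. Score once control lysis is back at background. Expect to use about 30 and 40 minutes for untreated serum, but 50 and 60 with the inhibitor.
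4. Divide mean lysis by that of identically treated pooled normal serum from the same run. Give each condition a cutoff of the healthy donors' mean ratio plus three standard deviations. Look for outliers, since healthy people can carry inhibited activity.
5. Samples positive in both conditions are independent. Those positive only when untreated are dependent, and those positive only with the inhibitor are inhibited.
6. Verify with purified immunoglobulin in properdin-depleted and normal serum. Compare effect sizes, because purified inhibited antibodies may work weakly in normal serum.

Then back up the calls by titrating properdin during ELISA assembly, using zero, 0.5, 1, 2, 4 µg/mL and preferably higher. Subtract each sample's C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve. Compare the half-maximal inhibitory concentrations and their confidence intervals with functionally typed references. Inhibited antibodies tend to lose half their binding within a few µg/mL, while independent ones need more. The evidence for that separation is thin, so calibrate locally and settle borderline samples by function.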